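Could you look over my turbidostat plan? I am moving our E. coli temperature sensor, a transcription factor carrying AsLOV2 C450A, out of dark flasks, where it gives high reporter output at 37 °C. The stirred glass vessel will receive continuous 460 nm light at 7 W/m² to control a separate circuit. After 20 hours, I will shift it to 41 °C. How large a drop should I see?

You may see very little, because the sensor will probably be off before you heat it. C450A guards against passing light exposure, but 20 hours at this irradiance can drive a lit-like state despite good aeration.

Run the temperature shift with the LEDs off first. Then repeat it with illumination, confirming the liquid temperature and comparing reporter per unit density just before heating. This check matters because light penetration varies between vessels and the switching threshold is unknown. If the illuminated baseline is already low, operate the two circuits in separate runs.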